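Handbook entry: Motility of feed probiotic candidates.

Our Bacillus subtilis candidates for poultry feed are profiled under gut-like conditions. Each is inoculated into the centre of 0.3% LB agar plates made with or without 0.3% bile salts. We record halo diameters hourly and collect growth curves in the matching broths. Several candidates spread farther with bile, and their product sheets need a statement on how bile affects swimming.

Writing "bile stimulates swimming" could credit the bacteria with a change in the plate. Bile salts can weaken 0.3% agar at concentrations as low as 0.1%, easing spread. The evidence is qualitative and limited to one preparation, so test ours.

1. Pour sterile bile plates with 3.0, 3.5, 4.0 and 4.5 g agar per litre. At assay temperature, compare how far identical beads sink in a fixed time against bile-free 0.3% agar. This measures the gel alone.
2. Repeat the assay using the closest firmness match, since matching halos would erase any real effect. Include neighbouring concentrations in both media because pores may still differ.
3. Plot expansion rate against firmness. A shared curve means softening could explain the gap.
4. Grow candidates to mid-log phase with and without bile, wash gently, inoculate bile-free plates immediately and read early. This equalises the gel, although recovery may conceal a response.
5. Film cells kept in each broth, recording speed and motile fraction. Base the product statement chiefly on this, because exposure continues without any gel.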